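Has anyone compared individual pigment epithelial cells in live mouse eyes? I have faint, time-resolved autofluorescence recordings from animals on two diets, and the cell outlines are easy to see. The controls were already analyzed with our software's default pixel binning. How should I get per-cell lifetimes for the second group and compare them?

Reanalyze both groups identically. Combine each cell's interior photons, require at least 300, and fit a biexponential by maximum likelihood. In dim retinas, this tends to give longer mean lifetimes than pixel binning, possibly by capturing the slow tail, and could mimic a diet effect. Results differ across labs and mice may differ too, so measure the shift by analyzing your controls both ways. It can vary with photon numbers and fitter.

For cell-to-cell comparisons, fitted components stay unreliable. Use phasors, averaging cos(ωt) and sin(ωt) over arrival times, with ω = 2π × repetition rate.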